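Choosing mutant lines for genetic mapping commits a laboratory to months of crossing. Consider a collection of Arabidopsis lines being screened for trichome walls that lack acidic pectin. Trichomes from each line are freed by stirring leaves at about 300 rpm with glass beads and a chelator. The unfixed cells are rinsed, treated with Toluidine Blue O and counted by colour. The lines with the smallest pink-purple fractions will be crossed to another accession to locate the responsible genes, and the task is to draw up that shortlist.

Rank the lines only after staining for about an hour in 0.01% dye, at room temperature in the dark. Five minutes suffices for vortexed trichomes, but it leaves most stirred ones pale, probably because intact cells admit dye slowly. A shortlist made that early could send you mapping resistance to damage instead of pectin content. Keep pale cells in each total. The hour is only a starting point, so check at 5, 30, 60 and 120 minutes that staining levels off in the reference and several candidates, then use one time throughout.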